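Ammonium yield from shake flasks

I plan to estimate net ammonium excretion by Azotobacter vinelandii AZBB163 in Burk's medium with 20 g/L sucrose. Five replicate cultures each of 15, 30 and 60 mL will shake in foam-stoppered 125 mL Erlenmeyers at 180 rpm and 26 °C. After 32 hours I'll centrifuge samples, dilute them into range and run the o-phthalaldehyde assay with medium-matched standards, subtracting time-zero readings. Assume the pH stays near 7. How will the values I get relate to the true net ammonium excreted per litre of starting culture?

The assay reports the concentration of material that reacts with o-phthalaldehyde in the final supernatant, so the questions are whether that material is ammonium and whether any water or ammonium has left the flask.

Evaporation would concentrate the smallest cultures most, which could resemble a benefit of aeration. As a rough estimate, a foam-stoppered 125 mL flask at 26 °C loses 0.2 to 0.7 mL in 32 hours. That raises concentrations by about 1 to 5% at 15 mL and around 1% or less at 60 mL. Creating even a 20% difference between them would require losing about 3 mL per flask, which is unlikely under these conditions. Evaporation also cannot create ammonium where none was excreted.

Ammonia escape works in the opposite direction. At pH 7, however, only about 0.6% of the pool is free ammonia, and that is very soluble. With the limited gas exchange through a foam plug, I would expect losses of roughly a few percent at most.

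Amino acids and proteins can also react with o-phthalaldehyde, but the usual ammonium formulations strongly favour ammonium, Burk's medium contains no organic nitrogen supplement, and centrifugation removes the cells. Leaked amines should be minor beside the millimolar ammonium expected from this excreting strain. Matched standards cover the sucrose and salts, while time-zero subtraction removes inoculum carryover. If nothing were excreted, your corrected readings would lie near zero.

Your values should therefore closely approximate true net ammonium excretion per litre of starting culture, with bias of no more than several percent, probably slightly upward in the 15 mL flasks. Substantial differences between fill volumes can be read as real differences in excretion. If you need to resolve differences of only a few percent, weigh the flasks before and after incubation and multiply each final concentration by the final-to-starting volume ratio before subtracting time zero.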